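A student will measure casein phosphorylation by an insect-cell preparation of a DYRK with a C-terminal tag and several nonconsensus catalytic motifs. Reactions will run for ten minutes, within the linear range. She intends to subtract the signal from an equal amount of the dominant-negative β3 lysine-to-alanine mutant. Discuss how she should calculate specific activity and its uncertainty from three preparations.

Model answer: Substrate exhaustion is not a concern, because the reactions are linear.

The subtraction, however, uses something impaired as a blank. Impairment is often incomplete, and the remainder can be far from negligible. Primers chosen to avoid plant DNA, for example, still amplify enough of that abundant template to bury a bacterial signal.

Here any surviving catalysis would be subtracted as background, making specific activity too low. Replicates would share the bias, so the error bars would not reveal it.

In a divergent DYRK, the lysine mutant can retain about half of wild-type activity, which would halve her estimate. Dominant negativity cannot exclude this, since it can be strong in a half-active mutant and absent in weaker ones. She should test her own enzyme by assaying lysine, activation-loop and catalytic-aspartate mutants beside a mock purification, accepting as inactive only one near the mock. She should then divide the mock-subtracted wild-type rate by enzyme amount, and report the mean and spread across preparations.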